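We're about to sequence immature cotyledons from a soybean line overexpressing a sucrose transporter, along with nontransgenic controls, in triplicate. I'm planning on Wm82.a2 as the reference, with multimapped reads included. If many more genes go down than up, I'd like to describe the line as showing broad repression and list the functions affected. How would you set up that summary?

Find the ribosomal DNA among your hits before you describe any repression. In this setup, rDNA fragments labeled as genes pass the normal filters and may be a quarter to a third of everything that goes down. BLAST the hits against nuclear and organellar rRNA, look over marginal matches, and state the up and down counts both with and without those models. Take functional percentages from what remains. If decreases still dominate, report that excess. If the gap closes, attribute the imbalance to the rDNA models and drop the claim of broad repression.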